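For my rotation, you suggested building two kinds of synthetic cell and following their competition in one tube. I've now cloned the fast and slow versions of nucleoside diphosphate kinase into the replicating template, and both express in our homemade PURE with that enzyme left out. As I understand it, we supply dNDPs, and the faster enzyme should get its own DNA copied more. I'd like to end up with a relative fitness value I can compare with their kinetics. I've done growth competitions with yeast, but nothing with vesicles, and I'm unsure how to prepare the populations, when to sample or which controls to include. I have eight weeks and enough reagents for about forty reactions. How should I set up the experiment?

Prepare the populations separately, mix them 1:1 after any freeze-thawing and measure their DNA ratio by variant-specific qPCR. Despite their charge, dNTPs may leak from fast cells and feed slow ones, shrinking the fitness difference, so include cholesterol to reduce permeability. Start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. Swell fresh lipid-coated beads in PURE with about 10 to 50 pM template, and add external DNase, inactivating it before lysis.

Spend eight reactions in bulk finding dNDP concentrations where the kinase limits replication, then eight on a vesicle pilot, sampling at 0, 2, 4 and 16 hours at 30 °C. Pilot fast and inactive populations alone and mixed, with and without cholesterol. Extra inactive amplification after mixing indicates cross-feeding. If it persists, try diluting the vesicles in feeding solution. Use twelve for three independent competitions, sampled before the plateau, and six for controls: inactive kinase, no dNDPs, and dNTPs, which should shrink the advantage. Keep six spare.

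As with yeast, relative fitness is the log fold amplification of fast divided by that of slow. Run the inactive control first, because other PURE kinases or contaminating NDK may make dNTPs and hide the difference.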